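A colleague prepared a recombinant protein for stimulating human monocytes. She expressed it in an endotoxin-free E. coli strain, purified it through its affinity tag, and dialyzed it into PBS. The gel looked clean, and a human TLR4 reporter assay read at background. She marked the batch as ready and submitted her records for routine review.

Releasing a batch on a negative TLR4 result is common, but it overlooks other bacterial stimulants, probably lipoproteins. Polymyxin B resin can strongly reduce them even here. Mix 200 µl of washed resin per milligram of protein for 8 hours at room temperature, piloting first because evidence is limited. Remove the beads, then compare treated and untreated protein at equal concentrations on CD14-rich monocytic reporters, aiming for buffer-level signal at the working dose. Cells with little CD14 may miss these contaminants despite responding strongly to synthetic TLR2 ligands.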